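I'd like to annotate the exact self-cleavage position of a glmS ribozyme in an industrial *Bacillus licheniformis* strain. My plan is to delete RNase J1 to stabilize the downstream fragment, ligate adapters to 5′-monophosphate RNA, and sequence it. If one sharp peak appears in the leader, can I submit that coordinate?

Locate the cut independently first. The ribozyme leaves a 5′-hydroxyl that ligation cannot capture, and in *Bacillus subtilis* lacking RNase J1 its monophosphate peak falls two nucleotides downstream. That isn't established for your species, but the same behavior would misplace your annotation.

Run Rend-seq, end-enriched sequencing that also recovers hydroxyl ends, and compare positions. Seek confirmation from the upstream fragment's 3′ end, using dephosphorylated RNA from cells lacking the 3′ exonucleases that degrade it. Don't subtract two by default. Submit the position where the two fragments meet.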